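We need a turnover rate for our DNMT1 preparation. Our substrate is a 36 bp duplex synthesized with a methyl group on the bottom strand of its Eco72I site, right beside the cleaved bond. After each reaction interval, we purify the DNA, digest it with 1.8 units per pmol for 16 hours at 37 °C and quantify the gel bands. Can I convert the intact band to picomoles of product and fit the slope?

That could underestimate turnover about twofold. Eco72I cuts only roughly half of hemimethylated DNA under these conditions, so the intact band includes unreacted substrate. That estimate is thinly supported, so measure h, the fraction cut, on your substrate without DNMT1. In matching digests, confirm that unmethylated DNA is completely cut and fully methylated DNA survives. For each time point with cut fraction C, calculate the product fraction as 1 − C/h. Multiply by the total picomoles of duplex, fit the initial slope and divide by the picomoles of DNMT1.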